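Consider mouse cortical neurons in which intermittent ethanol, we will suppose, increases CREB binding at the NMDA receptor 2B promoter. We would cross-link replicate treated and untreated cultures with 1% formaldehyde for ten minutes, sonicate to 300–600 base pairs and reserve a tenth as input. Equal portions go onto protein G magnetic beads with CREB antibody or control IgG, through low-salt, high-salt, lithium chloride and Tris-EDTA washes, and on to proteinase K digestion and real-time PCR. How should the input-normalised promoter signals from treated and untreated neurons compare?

Formaldehyde fixes CREB to the DNA it occupies, so greater occupancy means that we recover a larger share of the promoter fragments with the CREB antibody. Normalising to input, after allowing for its being a tenth of the sample, corrects for differences in the amount of starting chromatin.

We might wonder whether chromatin sticking to the beads or antibody could pass for binding. To explain a treatment difference, however, that sticking would have to be substantial and greater in the ethanol samples. We process both groups identically, the high-salt and lithium chloride washes remove most loosely held material, and the IgG portions measure what remains in each group. A small, shared background would slightly compress the fold change without reversing it.

We therefore expect a higher input-normalised promoter signal from the ethanol-treated neurons than from the untreated ones, with IgG low and similar in both. For equal inputs, the treated CREB sample will cross the PCR threshold earlier, by about one cycle for each doubling in recovery.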